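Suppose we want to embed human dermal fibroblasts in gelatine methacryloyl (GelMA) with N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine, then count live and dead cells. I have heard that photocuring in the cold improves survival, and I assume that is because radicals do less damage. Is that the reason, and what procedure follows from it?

Survival reflects everything cells encounter, including toxic DMA, which remains mostly unreacted after short cures. In NIH-3T3 fibroblasts, cold lessens DMA's harm and cold curing improves survival. Slower uptake and reduced radical damage are only possible explanations.

It follows that exposure should be low, brief and cold, with cold washing as a precaution. Since your cells differ, split one low-DMA batch three ways with matched timing: 4 °C cure and wash, 4 °C cure with warm wash, and your usual routine. Measure stiffness, because chilling stiffens some formulations. Keep whichever cold steps improve day-two viability.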